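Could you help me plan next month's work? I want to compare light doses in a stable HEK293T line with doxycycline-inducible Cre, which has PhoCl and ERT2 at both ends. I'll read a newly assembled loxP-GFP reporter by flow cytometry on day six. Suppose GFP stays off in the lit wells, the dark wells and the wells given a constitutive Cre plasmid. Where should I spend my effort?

Start with the reporter and delivery. Doubly caged Cre can photoconvert without recombining in HEK293T cells, but you can recognise that only when ordinary Cre switches the reporter. Your constitutive control has no cage, so the cage cannot explain its failure, and redesigning it would repair nothing there. Sequence the reporter, checking its loxP sites and reading frame. Confirm that the cells carry it, verify Cre delivery with a transfection marker, and check the cytometer with GFP-positive cells. Leave the fusion alone, and resume the dose comparison once constitutive Cre gives a clear signal.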